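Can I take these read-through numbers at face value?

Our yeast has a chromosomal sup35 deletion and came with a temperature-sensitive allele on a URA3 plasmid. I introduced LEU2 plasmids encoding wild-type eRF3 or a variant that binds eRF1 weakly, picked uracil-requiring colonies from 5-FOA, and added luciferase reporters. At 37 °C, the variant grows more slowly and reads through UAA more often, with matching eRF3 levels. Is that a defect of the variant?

Read-through rises when the release factors in a cell terminate less efficiently, so what matters is which ones your cells contain. Leftover temperature-sensitive protein can exaggerate a weak binder's defect by tying up its partner, or mask a defect by forming mixed assemblies. Labs differ on these effects, which is why one normally checks with that protein removed.

Your cells already meet that condition. The chromosomal gene is deleted, and 5-FOA selected for loss of the plasmid carrying the conditional allele. Your construct is the only source of eRF3, so yes, interpret the data normally.

For each strain, subtract background and divide firefly by Renilla. Percent read-through is 100 times that ratio for the UAA reporter, divided by the ratio for the sense control. Use several independent transformants, and compare variant with wild type under the same conditions, giving the spread.

If the difference is reproducible, report that the variant impairs termination and growth at 37 °C. You do not need another host strain.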